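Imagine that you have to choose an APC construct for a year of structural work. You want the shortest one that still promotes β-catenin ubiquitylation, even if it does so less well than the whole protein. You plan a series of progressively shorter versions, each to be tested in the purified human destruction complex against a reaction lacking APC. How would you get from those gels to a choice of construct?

Your choice rests on where weak activity ends and no activity begins, and the ordinary assay blurs exactly that boundary. When the kinases run freely, even partly active truncations give no clear gain over the APC-free lane. You could discard the very construct you wanted.

So we deliberately slow GSK3. The reaction suffers more without APC than with it, and the lanes move apart. Begin with full-length APC and no APC, and try vehicle and several concentrations of CHIR-99021. Then give every construct and control the dose that separates that pair best. For 5 mM ATP and 150 nM AXIN1-kinase complex, that means 5 µM, with the reaction stopped at half an hour. In each lane, ask what fraction of the β-catenin is poly-ubiquitylated.

What should you see? Full-length protein stimulates about sixfold. T1556* and Q1338* each give about half that, while S811* gives no stimulation. The size of those gains could be particular to the drug, so use them for sorting. Take forward the shortest construct that stays clearly above the inhibited no-APC control.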